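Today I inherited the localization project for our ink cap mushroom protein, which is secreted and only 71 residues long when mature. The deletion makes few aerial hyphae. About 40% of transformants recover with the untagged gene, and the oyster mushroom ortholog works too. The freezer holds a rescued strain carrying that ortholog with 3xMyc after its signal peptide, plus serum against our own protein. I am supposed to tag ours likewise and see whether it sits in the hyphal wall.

What does that freezer strain actually prove? It validates one protein with one tag at one site. Ours may have a more tightly packed terminus or a different surface charge, and could lose all activity despite doing the same job untagged. I cannot put odds on that, so I need a pilot.

I will revive the strain and clone three native versions together: the requested one, a single Myc, and a C-terminal fusion. For a 95% chance of seeing rescue from a fully active construct, I need ln(0.05)/ln(1 − 0.4) transformants, which rounds up to six each.

I will measure aerial growth against the parent, deletion and untagged complement, then check secretion and size. A beautiful wall signal will not count as evidence of function. Intact secreted protein in several unrescued colonies means I change the design.

If nothing works, I will image the oyster mushroom fusion and call it a surrogate. Either way, I will use the serum on wild-type wall, medium and intracellular fractions, with fraction markers and a lysis control.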